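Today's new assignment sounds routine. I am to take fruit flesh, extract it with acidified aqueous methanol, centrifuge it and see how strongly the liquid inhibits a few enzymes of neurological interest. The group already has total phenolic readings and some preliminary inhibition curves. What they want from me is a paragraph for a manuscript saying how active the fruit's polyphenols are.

What would that claim require? If I only described whole-extract activity, I could use these curves. To name polyphenols, I have to know what else is dissolved, and a clear supernatant can still hold protein. Apple flesh leaves plenty of thaumatin-like protein in this solvent, and that fraction inhibits monoamine oxidase A and acetylcholinesterase. The evidence is narrow, and attached phenolics could play a part, so I should test our own fruit.

A gel comes first. I'll use reducing 15% SDS-PAGE with Coomassie, loading 20–35 mg of flesh equivalents. For apple, I would expect a distinct band around 33 kDa.

If protein shows up, I'll split the extract by non-denaturing gel filtration. Protein leaves early, while polyphenols cling, so I'll collect well past one column volume and promptly neutralise anything I have to wash off with alkali.

After a second gel confirms removal, I'll redo the phenolic readings and compare unfractionated extract, protein and polyphenol pools, blanking each with its buffer. My paragraph will credit polyphenols with the activity measured in the cleaned pools.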